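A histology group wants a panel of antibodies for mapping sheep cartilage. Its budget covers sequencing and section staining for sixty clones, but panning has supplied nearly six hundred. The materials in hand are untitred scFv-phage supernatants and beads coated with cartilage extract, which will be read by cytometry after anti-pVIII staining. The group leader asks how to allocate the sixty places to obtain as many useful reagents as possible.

A bead's fluorescence arises from antibody on two populations of phage, those held by their scFv and those stuck nonspecifically. Schematically, F = B + q(S + N), where B is baseline, S and N count those populations, and q is label per phage.

N tends to grow with titre. Washing before the primary leaves antibody plentiful and q high, so productive nonbinders could take places on the shortlist. Retained free phage should compete for antibody, lowering q just where N is largest. This explanation is untested, but omitting that wash can flatten background while leaving binders detectable.

Therefore, after overnight binding at 4°C, add anti-pVIII to the unwashed mixture at 1 µg/mL. Shake for one hour at room temperature, pellet, wash once in PBS, and apply secondary.

Support is limited to one system, so first compare both orders using scFv-free phage across your expected titres, plus a known binder. Adopt the order with the steadiest background.

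Divide each clone's geometric mean by the control average, and fill the places from ratios of at least two, an arbitrary cutoff. Brightness also reflects yield, display and antigen abundance, so let the sections decide the panel.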